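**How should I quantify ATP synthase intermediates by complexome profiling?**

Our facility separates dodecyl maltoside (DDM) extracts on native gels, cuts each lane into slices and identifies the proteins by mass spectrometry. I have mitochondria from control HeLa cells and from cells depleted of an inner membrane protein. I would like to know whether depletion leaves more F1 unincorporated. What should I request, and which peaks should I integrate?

**Best answer**

The usual first move is to order the standard blue-native profile and integrate the F1 peak. However, Coomassie G-250 can knock F1 off intact ATP synthase before any slice is cut. The spectrometer sees the same peptides whether F1 broke away or never joined, and another extraction detergent cannot rule out damage from the dye.

Request high-resolution clear-native PAGE for your main profiles. Samples get glycerol and Ponceau S, and Coomassie is left out entirely. The cathode buffer contains 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, so detergent micelles provide the charge. Equalise DDM per gram of protein, run at 4°C and have the whole lane sliced, including the front.

Sum ATP5A intensity across the holoenzyme peak, around 610 kDa, and divide by its intensity across all slices. Regard this fraction as approximate. Fo subunits should accompany that peak, whereas free F1 lies around 390 kDa.

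How much the dye dislodges is not well established, so profile one extract both ways. An F1 peak unique to the blue lane points to an artefact.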